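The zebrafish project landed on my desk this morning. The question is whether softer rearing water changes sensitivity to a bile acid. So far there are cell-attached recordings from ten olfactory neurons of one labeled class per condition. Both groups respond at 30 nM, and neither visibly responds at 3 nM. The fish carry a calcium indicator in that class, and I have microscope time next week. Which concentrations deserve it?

My instinct is to skip 3 nM, since fluorescence seems a blurrier version of spiking. But that compares one cell with one cell. If fifty axons share the glomerulus, six fish let me sample 300 neurons, against ten by electrode. That could buy roughly fivefold in signal-to-noise, leaving room for optical losses.

To judge whether it is enough, I need a rate increase that fits both the 3 nM confidence interval and the higher doses. Dividing it by the trial-to-trial standard deviation of firing rate and multiplying by the square root of the axons per glomerulus gives my best-case detectability.

I'll image 3 nM with doses on either side, take one ΔF/F trace from the whole terminal field, and average presentations per fish. I can't assume an advantage with slim support in flies carries over, especially if these cells fluctuate together. A graded response above vehicle will be my test.

What if the soft-water fish respond more strongly? They might simply have more synapses or less presynaptic inhibition. I'll compare full firing curves before calling their receptors more sensitive.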